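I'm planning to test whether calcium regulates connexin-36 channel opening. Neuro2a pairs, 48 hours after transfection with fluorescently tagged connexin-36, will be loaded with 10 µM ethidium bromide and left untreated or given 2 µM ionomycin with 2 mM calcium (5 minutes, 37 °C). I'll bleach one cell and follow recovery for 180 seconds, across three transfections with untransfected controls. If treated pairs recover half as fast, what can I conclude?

Within seconds of meeting ionomycin, your cells take up calcium, and calmodulin becomes available to act on connexin-36. With ionophore and 2 mM calcium present, that load should persist through the five-minute incubation and three-minute recording. Washing into ionophore-free medium or queuing pairs on one dish would let some cells recover and others deteriorate, so keep the treatment present, bleach at a fixed time and exclude blebbing cells.

The cells might also remove or rearrange plaques, slowing transfer without closing channels. To explain your result, they would need to lose roughly half their conducting channels in eight minutes. Connexin half-lives are typically hours, and a rough three-hour figure gives only about 3% turnover in that window. Calcium would have to accelerate removal enormously, whereas gating takes seconds to minutes. This is an unlikely explanation, and your fluorescent tag lets you check the same plaques before and after treatment.

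Meanwhile, ethidium spends most of its time bound to nucleic acids, where it is brightest, and only the free fraction crosses the junction. Binding slows recovery in both groups, but treatment would need to roughly halve the free fraction to mimic your effect. Calcium competition or release from depolarised mitochondria would tend to free dye instead. Extra uptake from any dye left in the bath would also speed recovery, and untransfected pairs given ionomycin will show that background.

If transfected pairs recover clearly above background, a halved rate supports the conclusion that calcium elevation reduces connexin-36 dye coupling, most likely by closing channels. It doesn't show that calcium binds the channel directly or that open probability fell by exactly half, since recovery also reflects permeability per channel. Ionomycin in calcium-free medium with BAPTA-AM loading would confirm the calcium dependence.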